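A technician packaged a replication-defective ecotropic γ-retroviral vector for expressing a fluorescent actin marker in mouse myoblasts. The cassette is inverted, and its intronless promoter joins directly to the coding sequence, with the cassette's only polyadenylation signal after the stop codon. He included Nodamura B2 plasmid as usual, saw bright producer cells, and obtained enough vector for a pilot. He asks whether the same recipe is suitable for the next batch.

The recipe is suitable, and B2 should stay. B2 can become a liability when an inverted cassette has an intron carrying an antisense polyadenylation signal just after its transcription start. That design prevents double-stranded RNA from forming, leaving B2 with no benefit to offset its apparent cost.

His promoter leads straight into the coding sequence, and termination comes only at the end. The producers therefore make a full-length transcript complementary to the vector genome, as their brightness suggests. The two RNAs can pair and depress titer, which is exactly the circumstance in which B2 helps. He should expect it to recover part of the lost yield.

He can transfect the same transfer, packaging, envelope and B2 plasmids in the same proportions. He should then titer the new batch on mouse cells, choosing a dilution that leaves fewer than 20% fluorescent. Multiplying the positive fraction by the number of cells seeded and dividing by the supernatant volume in mL gives transducing units per mL.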